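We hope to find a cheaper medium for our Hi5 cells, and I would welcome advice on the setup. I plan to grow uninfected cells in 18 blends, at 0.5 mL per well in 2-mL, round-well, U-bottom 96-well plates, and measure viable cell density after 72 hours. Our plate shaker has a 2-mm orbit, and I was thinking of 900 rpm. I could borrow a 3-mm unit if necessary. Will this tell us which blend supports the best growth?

Raise the speed first, or you risk poor growth that you would blame on the media. Hi5 cells in baculovirus expression work can settle in these plates below 1,200 rpm on a 3-mm orbit, and I would expect the same in a medium screen. Your proposed setting is both slower and on a smaller orbit.

The speed to try first is the one giving equal acceleration: rpm = 1,200 × √(3/d), with d the orbit diameter in millimeters. For your shaker, that is about 1,470 rpm.

Because the orbit differs, borrow the other unit for a short comparison. Fill a few wells in two plates from one Hi5 master mix in your current medium. Run yours at 1,470 rpm and the borrowed one at 1,200 for 72 hours, with breathable seals, 27 °C and about 70% humidity. Count the upper liquid right after stopping, then resuspend and recount. An increase reveals settling. Compare growth and viability too.

If your shaker shows no settling and does equally well, screen the blends at 1,470 rpm. If it falls short, use the 3-mm unit at 1,200.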